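A plant biologist might assume that a wetting agent merely helps bacteria carry reporter genes into cotton seedlings. However, the surfactant Silwet also boosts wound-responsive transcription, so the reporter may partly reflect the plant's reaction to treatment.

Likewise, pipetting cells into fresh medium seems a neutral way to separate them for electrical recording. In the engineered BeHAPe line, probably fragile because of an unintended mutation, it raises membrane blisters that obstruct the electrode's seal. The mechanisms differ, but each convenience alters the living sample.

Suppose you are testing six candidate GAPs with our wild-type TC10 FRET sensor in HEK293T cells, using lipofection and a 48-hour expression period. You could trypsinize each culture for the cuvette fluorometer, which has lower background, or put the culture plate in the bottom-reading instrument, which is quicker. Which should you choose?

The cuvette route contains our counterpart of the surfactant and the pipetting. Trypsinization alone is known to shift this sensor from nearly fully active to baseline, so you would get clean spectra in which working GAPs look inactive. Choose the plate.

1. Use coated wells, including sensor alone, active and inactive mutants, p50RhoGAP and a sensor-free blank.
2. Rinse gently and fix in place, starting with 3.7% formaldehyde for 15 minutes. Verify the signal range against live attached cells.
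3. Wash and read under PBS. Require sensor alone to be near the active mutant, and p50RhoGAP to lower it.
4. When screening GEFs, trypsinize on purpose and look for a rise from the low baseline.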